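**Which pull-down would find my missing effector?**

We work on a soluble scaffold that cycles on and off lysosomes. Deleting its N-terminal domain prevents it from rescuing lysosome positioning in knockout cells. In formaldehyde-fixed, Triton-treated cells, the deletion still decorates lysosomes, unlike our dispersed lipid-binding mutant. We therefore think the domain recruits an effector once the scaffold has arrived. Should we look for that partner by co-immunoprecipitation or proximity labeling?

**Best answer**

First find out how much of the deletion reaches lysosomes, because poor targeting could explain the failed rescue. Permeabilization can drain the cytosol and leave a tiny bound pool looking normal. Your dispersed mutant doesn't exclude this, and its own signal could have been erased by processing. Neither artifact is universal, so compare all three constructs live and fixed.

Express fluorescent versions at matched, near-endogenous levels, and image live at 37°C without saturation. Draw masks from a separate lysosome marker. After background subtraction, calculate 100 × lysosomal fluorescence / whole-cell fluorescence for 20–30 cells per construct across transfections. Include free fluorescent protein as a baseline.

If the deletion matches wild type, your effector search is justified, and proximity labeling suits transient partners. If it approaches baseline, look for what recruits the scaffold. Comparative labeling would then lose many lysosomal neighbors simply because the bait is elsewhere. A crude membrane pellet cannot decide this, since poorly targeted protein may still sediment.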